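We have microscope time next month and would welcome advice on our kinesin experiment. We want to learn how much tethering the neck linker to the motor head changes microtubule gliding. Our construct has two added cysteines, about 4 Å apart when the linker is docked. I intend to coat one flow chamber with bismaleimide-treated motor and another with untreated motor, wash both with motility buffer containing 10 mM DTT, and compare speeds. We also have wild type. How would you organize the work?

Organize it around the likelihood that your untreated motor is already tethered. Cysteines at that distance can form a disulfide unaided, and 10 mM DTT may not break it. Both chambers could then look alike even if tethering matters greatly.

1. Choose recording times that suit a locked motor in both chambers. Here locking will probably hinder movement, so do not discard a sluggish untreated preparation as dead.

2. Make the chemical reference from thoroughly reduced protein. Strip out the reductant and crosslink at once, because maleimides cannot react with cysteines that have reoxidized.

3. Give most of your effort to a fresh DTT series of 0, 10, 25, 50, 100 and 150 mM, applied to untreated mutant, reference and wild type. DTT leaves bismaleimide bridges intact. A change unique to untreated mutant, probably faster gliding, therefore signals a disulfide, while slowing across the board suggests general inhibition.

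4. Select the smallest concentration and briefest incubation beyond which the untreated motor stops changing relative to the reference. An untested first attempt is 100 mM DTT, pH 8, for 30–60 minutes at room temperature.

5. Include the selected concentration in every wash and in the motility buffer for both chambers. Your planned 10 mM wash could allow the bond to reform. Should gliding fail in that much DTT, use a single-cysteine version of the same construct as the baseline. You could also cap the reduced cysteines, provided capping leaves the single-cysteine motor unharmed.

6. Verify the chemistry in the final buffer. Quench with acid, alkylate under denaturing conditions, and analyze by mass spectrometry or on a nonreducing gel beside oxidized and reduced standards.

Be ready to go above about 50 mM. That expectation comes from one helicase whose disulfide was largely inferred, however, and your series may show that ordinary reducing conditions suffice for kinesin.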